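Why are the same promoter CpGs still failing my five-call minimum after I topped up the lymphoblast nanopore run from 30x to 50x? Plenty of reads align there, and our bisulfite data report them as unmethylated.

My best bet is that the calls are there but are being discarded by the confidence filter. Your minimum counts valid calls, and modkit by default drops roughly the least confident 10%. Those losses can cluster in particular sequence contexts, including dense unmethylated CpGs, so extra reads fail in the same places.

To check, rerun a few affected promoters with `modkit pileup --region` and `--no-filtering`, keeping your other settings. In the bedMethyl, compare valid coverage (column 10) with deletions (15), failed calls (16), different bases (17) and no-calls (18). Sites with no valid calls may be absent from your original file altogether.

If the sites come back, filtering is the cause. Look up the automatic threshold in the log and try a lower explicit one, such as `--filter-threshold C:0.7`, checking it against bisulfite at both methylated and unmethylated sites. Apply the same setting to every sample, since selectively losing unmethylated calls also inflates promoter averages. Use `--cpg --combine-strands` with your reference too, or each strand has to reach five calls separately.

If no-calls dominate, the reads have a C but no methylation call, often because the neighbouring G was miscalled or is a variant. Different bases or deletions likewise point to a systematic basecalling error or a real variant, so look in IGV. A C-to-T variant fits particularly well, because bisulfite reads it as an unmethylated C. If both strands show a homozygous change, exclude the site, as there is no CpG to measure.

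If all the counts are well below the visible depth, check that the reads are primary alignments and that both runs carry MM and ML tags. A top-up basecalled without methylation adds depth but no calls.

For sites that remain uncertain, re-basecall the relevant reads from POD5 with the current super-accuracy and methylation models. Failing that, summarise each promoter from its passing CpGs and use bisulfite for the gaps. I wouldn't sequence any deeper.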